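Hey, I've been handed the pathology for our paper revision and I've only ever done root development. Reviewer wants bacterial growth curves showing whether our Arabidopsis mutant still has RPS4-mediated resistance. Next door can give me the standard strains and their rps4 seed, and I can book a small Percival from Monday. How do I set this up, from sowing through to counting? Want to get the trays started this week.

Compare growth of Pseudomonas syringae pv. tomato DC3000 carrying avrRps4 or empty vector at days 0 and 3. Sow your mutant, its parent and rps4, plus eds1 or rps4 rps4b if available, because Col-0 rps4 can retain much of its resistance through RPS4B. Check that backgrounds match and your biosafety approval covers the strains.

1. Stratify seed for three days at 4°C now, then sow on soil on Monday. Allow 12 plants per genotype per strain, and sow three batches a week apart.
2. Grow for four to five weeks, with 10 hours of light at about 120 µmol/m²/s and 65% humidity. For Col-0, hold 24°C at leaf height through growth and infection, since backup resistance can hide the loss of RPS4 at 22°C, while wild type fails by 28°C. Dome for the first week, thin to one per pot and randomise positions.
3. Two days before infection, streak the strains on King's B with rifampicin (50 µg/ml) and the plasmid antibiotic, usually kanamycin, at 28°C. Water the plants the day before.
4. Resuspend in 10 mM MgCl2 to OD600 0.1, then dilute to 0.001, roughly 500,000 CFU/ml.
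5. In the morning, mark three expanded leaves per plant and infiltrate their undersides with a needleless 1 ml syringe. Practise on spares first.
6. Once the leaves look dry, sample four plants per group for day 0. Loosely dome the rest and sample them on day 3.
7. Grind three 6 mm discs per plant in 300 µl MgCl2, make six tenfold dilutions and spot 10 µl of each, including undiluted, on well dried selective plates.
8. Count after about two days at 28°C. Multiply colonies by the dilution factor and by 30, then divide by 0.85 for CFU/cm². Analyse log values by two-way ANOVA, with each plant as one replicate.

Day 0 counts should match. By day 3, wild type usually holds avrRps4 bacteria 1.5 to 2 logs below empty vector. A smaller gap in your mutant indicates impaired resistance, whereas higher counts of both strains with the same gap suggest weaker basal defence. Warming to 24°C doesn't expose rps4 in every lab, so check in your first batch that it has a clearly smaller gap than wild type. Otherwise, a resistant mutant doesn't prove that RPS4 still works.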